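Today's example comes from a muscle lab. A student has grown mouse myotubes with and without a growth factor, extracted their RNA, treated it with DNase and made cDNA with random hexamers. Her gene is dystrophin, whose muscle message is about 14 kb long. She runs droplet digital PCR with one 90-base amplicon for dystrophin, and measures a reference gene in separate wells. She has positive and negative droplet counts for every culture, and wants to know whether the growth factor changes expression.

A very long message, random hexamers and droplets might make you uneasy, so let us recall when that combination causes trouble. If you judge a transcript intact by finding several of its regions in one droplet, reverse transcription can mislead you. Hexamers copy one RNA into separate cDNAs, which scatter and look like fragments. Even reverse transcription inside droplets can miss a region. For such questions you would consider one-step RT-ddPCR for two regions of a synthetic RNA, or SuperScript IV with one gene-specific 3′ primer for overlapping cellular transcripts up to about 3 kb. Labs get mixed results, so you would check either on RNA of known integrity.

Now count her dystrophin amplicons. There is one. Nothing in her measurement requires distant regions to stay together, and a short cDNA covering those 90 bases counts just as well as a long one. Her hexamers are fine, and she should do the ordinary analysis.

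First, she checks that the no-template and no-reverse-transcriptase controls are clean. Second, she sets a threshold between the negative and positive clusters, making sure that plenty of negative droplets remain. Third, she takes the positive fraction, p, and calculates the mean copies per droplet as −ln(1 − p). This allows for droplets that received more than one copy. Fourth, she divides by the droplet volume and multiplies by her dilution factors to get the concentration in the original cDNA. Fifth, she repeats the calculation for the reference gene, confirms that it is stable under treatment, and divides dystrophin by reference for each culture. Finally, she compares those ratios between independent treated and untreated cultures.

She reports the result as the relative abundance of RNA containing that stretch of dystrophin, which answers the question she asked.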